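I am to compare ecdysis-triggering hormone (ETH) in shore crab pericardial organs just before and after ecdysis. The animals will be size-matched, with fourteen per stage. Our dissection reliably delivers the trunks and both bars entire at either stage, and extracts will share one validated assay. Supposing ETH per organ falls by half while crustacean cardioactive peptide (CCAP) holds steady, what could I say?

I would be inferring a disappearance from what I managed to collect. Whenever a target is packed into a small, detachable part, losing that part looks like losing the target biologically.

ETH is such a target, concentrated on the anterior and posterior bars, which are easily lost around the molt. Incomplete organs can suggest about 95% depletion. Steady CCAP would be no defence, because it occurs throughout and doesn't track the bars specifically.

The artifact needs missing bars, though, and ours come out entire at both stages. Each extract therefore represents a whole store, and the ordinary calculation applies. I will compute depletion as 1 − (content after / content before), give its confidence interval, and, if the fall is clear, report that ETH stores roughly halve across ecdysis.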